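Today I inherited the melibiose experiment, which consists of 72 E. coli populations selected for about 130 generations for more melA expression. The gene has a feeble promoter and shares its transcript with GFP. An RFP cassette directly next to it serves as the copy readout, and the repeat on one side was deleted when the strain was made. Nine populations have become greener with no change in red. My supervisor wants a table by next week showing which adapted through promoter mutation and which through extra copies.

Most people would enter those nine under promoter mutation, and I nearly did. Yet all I know is that RFP stayed put. Melibiose gives no reward for RFP, so a duplication with an endpoint between the two genes would do perfectly well, however small the gap. The deletion only removes the commonest way to duplicate. A particular substitution appears at around 10^-10 per cell per generation, so even unusual duplications can compete if few substitutions help. Most of my nine could be amplified, and I need to count melA itself.

I will streak each candidate and take one bright colony and one that looks ancestral, adding the red-shifted populations for comparison. Growth off selection must be brief, or the arrays may shrink before I see them.

Then comes qPCR for melA and a faraway single-copy gene. After checking that both reactions roughly double each cycle, I will take melA Ct minus reference Ct and subtract the ancestor's corresponding difference. That is ΔΔCt, and the copy number is 2^(−ΔΔCt). Replicate ancestor samples will tell me what counts as one. The same clones go for promoter sequencing.

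Next I will read GFP in nonselective medium, so that growth differences do not skew it, and divide the background-corrected fold increase by copies. Sixfold expression with six copies would mean amplification alone. Sixfold with two would send me looking for a mutation as well.

Anything with one copy and the original promoter stays unassigned until I have examined sequence further upstream and possible trans-acting changes. Firm entries need a promoter change reconstructed in the ancestor or a sequenced duplication junction, so next week's table will be provisional.

I cannot borrow expected proportions, as the evidence comes from one locus over a short period. A curve of growth against induced melA expression on melibiose would help. Early saturation would suggest that extra copies can suffice, while continued gains would leave room for both changes together.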